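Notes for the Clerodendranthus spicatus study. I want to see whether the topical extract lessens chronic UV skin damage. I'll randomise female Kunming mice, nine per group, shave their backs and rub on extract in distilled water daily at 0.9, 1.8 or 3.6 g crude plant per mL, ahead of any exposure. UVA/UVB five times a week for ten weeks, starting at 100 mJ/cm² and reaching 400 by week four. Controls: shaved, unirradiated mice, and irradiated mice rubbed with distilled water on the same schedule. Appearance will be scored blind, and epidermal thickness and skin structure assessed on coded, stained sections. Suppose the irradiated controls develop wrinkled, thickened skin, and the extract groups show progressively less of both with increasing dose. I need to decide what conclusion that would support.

The backs are wetted and rubbed before irradiation, and both actions can affect skin. Hydration can make the stratum corneum transmit somewhat more UV, and repeated friction can cause slight thickening. For either to account for the result, though, it would have to differ between groups. The irradiated controls receive the same water and rubbing on the same schedule, so any such effect is already included in the baseline against which the extract is judged. Handling is also the same across the three doses, so it gives no reason for damage to fall as concentration rises. At most, it slightly alters the gap between irradiated and unirradiated controls, which is not the comparison that measures protection.

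The wrinkling and thickening in the irradiated controls, relative to shaved, unirradiated mice, show that the ten-week regimen produced the intended chronic damage. Less of both in the extract groups can then be attributed to the extract. Randomisation makes a systematic starting difference unlikely, while blind scoring and coded sections guard against my expectations influencing the measurements. Agreement between appearance and histology, together with the ordering by dose, makes the case considerably stronger than a difference in one score at one dose would.

I will treat the mouse as the experimental unit, with nine per group, averaging thickness measurements within each animal. Each dose will be compared with the irradiated water control, with adjustment for multiple comparisons, and I will test for a trend across doses. Appearance scores call for an ordinal or rank-based analysis. The unirradiated group will show how close the highest dose comes to preserving normal skin.

Provided the differences exceed the variation between mice, the supported conclusion is that topical Clerodendranthus spicatus extract, applied before exposure, dose-dependently lessens UV-induced wrinkling and epidermal thickening in female Kunming mice over the range of 0.9 to 3.6 g crude plant per mL.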